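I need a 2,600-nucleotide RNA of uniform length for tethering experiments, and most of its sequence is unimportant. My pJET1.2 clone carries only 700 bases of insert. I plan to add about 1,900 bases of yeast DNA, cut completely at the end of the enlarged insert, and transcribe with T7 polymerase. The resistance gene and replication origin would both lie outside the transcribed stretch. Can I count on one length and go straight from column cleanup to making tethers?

The design is the right one to try first. Had I borrowed the length from the backbone, T7 would have crossed the replication origin, and on a pJET1.2 derivative that can leave roughly half of the transcripts ending inside it. Ending my template before the origin avoids that site.

That doesn't tell me how the polymerase will behave on the yeast DNA, though. New DNA may contain its own stops, whether or not the map shows a terminator. A cleanup column would keep a long truncated RNA along with the full-length one, and absorbance would count them together. I have to look at the RNA itself.

I'll confirm that the digest is complete, run a small transcription under my intended conditions, treat it with DNase, and put it on a denaturing gel beside an RNA ladder. If there is a substantial shorter band, I'll try different filler DNA and check again, or gel-purify the full-length RNA if I can't redesign. If there is one band at 2,600 nucleotides, I'll scale up and make the tethers.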